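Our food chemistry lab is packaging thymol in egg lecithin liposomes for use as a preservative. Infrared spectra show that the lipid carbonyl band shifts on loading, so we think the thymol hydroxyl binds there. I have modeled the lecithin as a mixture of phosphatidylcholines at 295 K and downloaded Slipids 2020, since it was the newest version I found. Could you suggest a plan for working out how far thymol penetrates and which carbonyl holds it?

Download the original Slipids too, and treat it as your default. In POPC, a major component of your lecithin, the newer version gains headgroup accuracy at the cost of about four times the sn-1 order error. It also brings the esters level, which could change which carbonyl thymol finds. A normal area per lipid will give you no warning.

Run your mixture without thymol under both versions, keeping the settings identical and both cutoffs at 1.4 nm. For each lipid species, measure the mean distance of each ester from the membrane center. The sn-2 distance should exceed the sn-1 distance by more than the block-averaged uncertainty.

Then evaluate S = ⟨3cos²θ − 1⟩/2, taking θ between each C–H bond and the normal. Compare with available NMR values chain by chain. Be suspicious if two hydrogens on sn-1 C2 or C3 differ by over 0.02.

Add thymol to the version that performs better here, noting uncertain glycerol contacts if that is the original. This guidance comes from pure POPC and may not transfer to mixtures, so verify any carbonyl preference under both.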